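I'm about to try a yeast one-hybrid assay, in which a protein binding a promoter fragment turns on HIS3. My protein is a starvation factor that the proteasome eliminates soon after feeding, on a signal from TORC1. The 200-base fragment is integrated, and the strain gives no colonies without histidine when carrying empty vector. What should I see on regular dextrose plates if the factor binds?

Most people would fear a leaky reporter, but your empty-vector strain rules that out. I'd look at the fact that binding becomes visible only if something fragile lasts through days of growth. Assays that impose an endurance test on top of the real question overlook the positives that can't endure it. Bacteria escaping an engineered need for a cell-wall nutrient are missed on routine agar, probably because they burst, and a gentler medium reveals more.

Your fragile item is the factor, and your agar supplies its cue for destruction. I suspect you'll see few colonies or none, and might wrongly strike this promoter off your list.

Try shutting down the proteasome before trying rapamycin against TORC1, which your cells need in order to grow. Make the selective agar 75 µM in MG-132, with 0.5% DMSO and 0.003% SDS so that the drug gets in. Spot your factor and empty vector on this and on agar omitting only MG-132, then allow three days at 30°C. I'm extrapolating from two-hybrid assays, so run an immunoblot too, which should show more factor after treatment.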